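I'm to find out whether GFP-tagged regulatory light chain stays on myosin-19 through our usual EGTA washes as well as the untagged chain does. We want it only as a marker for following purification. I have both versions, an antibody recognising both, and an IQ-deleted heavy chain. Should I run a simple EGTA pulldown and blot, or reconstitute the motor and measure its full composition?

GFP sticking to the beads is the obvious concern, but the IQ-deleted control will expose that. I also notice that I'd be reading a sample after cleanup, which can erase genuine components, as enzymes that clear adaptor dimers erase authentic damage from ancient DNA.

Calmodulin probably washes off myosin-19 in EGTA, despite apparently filling most working sites. If I were choosing chains for motility, I'd need a calcium pulldown and add-back titrations, or I might slow the motor with excess regulatory chain.

But that loss misleads only if I treat the survivors as the whole complex. My question is whether one chain survives these very washes, and the blot answers it whatever calmodulin does. I'll run the simple pulldown and compare tagged with untagged chain, normalised to recovered heavy chain.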